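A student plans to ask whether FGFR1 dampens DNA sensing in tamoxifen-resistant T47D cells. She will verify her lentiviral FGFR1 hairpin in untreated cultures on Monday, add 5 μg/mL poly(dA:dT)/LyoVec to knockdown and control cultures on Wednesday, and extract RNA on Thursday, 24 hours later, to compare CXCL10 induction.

**Why doesn't Monday's test cover Thursday's samples?**
In these cells, this treatment partly restores silenced FGFR1 mRNA. Control cells show no change, so they give no warning.

**What should she add?**
She should run FGFR1 qPCR on Thursday's RNA from both lines, each mock-treated and stimulated, and see whether stimulation narrows the gap between the lines.

**Suppose the gap narrows and CXCL10 induction is alike in both. What should she conclude?**
The knockdown weakened during the assay, so she cannot rule out a role for FGFR1. She should record the result as inconclusive.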